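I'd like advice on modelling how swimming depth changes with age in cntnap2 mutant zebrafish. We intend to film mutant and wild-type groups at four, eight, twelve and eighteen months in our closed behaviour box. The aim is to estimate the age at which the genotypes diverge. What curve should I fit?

Before choosing a curve, check that the box lets you see the divergence. Enclosure can erase bottom-dwelling in adult nrxn2 shoals and uncover surface-dwelling in nrxn1 shoals, leaving wild types apparently unchanged. If cntnap2 fish are similarly sensitive, your onset age could be peculiar to the box.

At each age, film both genotypes exposed and enclosed, counterbalancing the order and keeping the tank and water depth constant. Score top, middle and bottom thirds. Then fit genotype, age, setting and their interactions, with shoal as a random effect, and report a trajectory for each setting.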